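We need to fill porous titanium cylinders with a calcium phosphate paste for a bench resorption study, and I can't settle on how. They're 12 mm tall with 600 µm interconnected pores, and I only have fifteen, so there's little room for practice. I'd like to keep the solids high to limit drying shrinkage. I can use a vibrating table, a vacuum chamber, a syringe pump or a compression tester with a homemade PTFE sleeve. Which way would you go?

I'd use the compression tester and PTFE sleeve, because it will move a stiff paste quickly while showing you the force. Make the sleeve a close fit so paste can't bypass the titanium, and back it with a metal tube.

1. Weigh each cylinder dry and calculate its pore volume.
2. Start near 40 vol% solids, with particles well below 50 µm. About 1% hydroxypropyl methylcellulose in the liquid helps retain water, if your assay tolerates it. Degas briefly.
3. Stand the cylinder on a perforated support and load two to three pore volumes of paste above it.
4. Press in one stroke at about 100 to 200 mm/min, initially limiting pressure to about 1 MPa, until paste emerges across the whole base. Slow pressing can leave even wide pores unfilled, probably because the paste drains and stiffens before entering. Set force and travel stops, allowing for overshoot, so the piston never touches titanium.
5. Wipe, dry slowly (after humid curing, if it's a cement) and reweigh to calculate the fill.

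Rising force with only liquid emerging means the paste is filtering, so check speed first, then add thickener or lower the solids slightly. Your paste may need a different speed, so practise at several on resin prints with similar pores and split them open, then commit one titanium cylinder.

Vacuum with vibration is the better choice if your paste flows when shaken, and is also the fallback, using repeated fills of thinner slurry. The syringe pump is likely to stall at high solids.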